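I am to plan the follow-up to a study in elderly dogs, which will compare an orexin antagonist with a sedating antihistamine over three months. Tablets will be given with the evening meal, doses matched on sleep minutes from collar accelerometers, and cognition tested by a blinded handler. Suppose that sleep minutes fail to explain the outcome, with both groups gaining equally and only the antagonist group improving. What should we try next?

Before listing other mechanisms, I notice that the matching rests on an indirect score, which the treatments might raise by different routes. Whenever a second trait feeds a score, the group with more of it gets undeserved credit. Learning tasks have this trouble when choosing the poorer option is counted as exploration. After rewards switch, someone who merely clings to an old favourite looks adventurous.

My second trait would be lying still while awake. If the antihistamine encourages that, its dogs will have gained less sleep than their collars say, and I could abandon the sleep explanation without ever having tested it.

I don't know that collars fail this way. In mice, though, piezoelectric scoring can err unequally between drugs, overstating sleep especially under doxepin, probably because of quiet wakefulness. Matching on such a score cannot exclude duration.

So my next step is EEG/EMG alongside the collars in a subset, under placebo and both drugs at the study's doses and hour, in balanced order with washouts. I'll calculate collar minus EEG sleep for each treatment, separating day from night, and compare the drugs on EEG total and NREM sleep. Unless the confidence intervals exclude substantial differences, duration stays on my list and we reset the doses by EEG.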